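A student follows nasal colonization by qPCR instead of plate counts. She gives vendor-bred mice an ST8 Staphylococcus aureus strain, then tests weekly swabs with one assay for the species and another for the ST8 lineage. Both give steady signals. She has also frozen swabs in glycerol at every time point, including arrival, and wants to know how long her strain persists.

**Do these signals establish persistence?**

They do not. Purchased mice can carry their own ST8 strain, which would give both signals even if hers never established.

**What should she measure?**

She should culture arrival swabs from every shipment, then compare spa types of residents, her stock and several later colonies per mouse. Shared spa types or unknown baselines require genome comparison or a validated strain-specific marker.

**What can she report?**

Only confirmed inoculum counts as persistence. The frequency of resident ST8 is unknown, so until she checks, she has ST8 carriage of unconfirmed origin.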